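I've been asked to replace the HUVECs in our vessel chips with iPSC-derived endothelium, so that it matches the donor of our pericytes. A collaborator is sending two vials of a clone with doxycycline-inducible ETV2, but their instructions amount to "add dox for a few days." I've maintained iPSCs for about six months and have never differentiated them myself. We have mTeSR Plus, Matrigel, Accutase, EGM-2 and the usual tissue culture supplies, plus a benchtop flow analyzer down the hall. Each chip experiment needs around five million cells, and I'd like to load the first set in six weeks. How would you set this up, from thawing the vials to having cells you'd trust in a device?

Six weeks is enough to bank the line, run a pilot and make one production batch. I'd pilot direct induction alongside a short mesoderm step before dox, since the best route and medium vary between clones and labs. Order CHIR99021, Y-27632, dox, VEGF-A, FGF2, SB431542, fibronectin, CD31 and CD144 antibodies, CD31 beads and the basal medium ingredients below.

1. In weeks 1–2, thaw one vial onto Matrigel in mTeSR Plus with 10 µM Y-27632 overnight. Passage twice, freeze about ten vials and test for mycoplasma. Ask your collaborator about karyotype, dox dose and maintenance selection.

2. In week 3, run a six-well pilot, seeding Accutase-dissociated cells with Y-27632. For direct induction, use 100,000, 200,000 and 300,000/cm². The next day, start three days of 1 µg/mL dox in plain DMEM/F12. Avoid Advanced DMEM/F12 and insulin-containing supplements here, as they can lower purity. Expect some cell loss, which expansion makes up.

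3. For the mesoderm route, seed at 20,000 and 40,000/cm². The next day, start two days of 6 µM CHIR in Advanced DMEM/F12 with GlutaMAX and 60 µg/mL ascorbic acid 2-phosphate. Replate on Matrigel at about 40,000/cm², replacing CHIR with 1 µg/mL dox, 50 ng/mL VEGF and 20 ng/mL FGF2 for three days. For both routes, feed daily and include a no-dox control.

4. Count the cells and run flow with HUVECs and iPSCs as controls. Aim for over 90% CD31/CD144 double positives, and bead-purify if you fall short.

5. In week 4, expand on fibronectin in EGM-2 with 25 ng/mL extra VEGF and 10 µM SB431542. After five to seven days without dox, confirm stable purity, junctional VE-cadherin and loss of OCT4, then try a few chips.

6. In weeks 5–6, scale up from your measured yield, aiming for ten million cells to cover losses. Repeat the checks, load within the first two or three passages and freeze the surplus.

I'd trust the cells once they form a stable barrier or perfusable vessels with your pericytes, with HUVEC chips alongside. Leave SB431542 out of the devices, because it blocks TGF-β signaling between the two cell types.

If direct induction performs equally well in your pilot, adopt that simpler route.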